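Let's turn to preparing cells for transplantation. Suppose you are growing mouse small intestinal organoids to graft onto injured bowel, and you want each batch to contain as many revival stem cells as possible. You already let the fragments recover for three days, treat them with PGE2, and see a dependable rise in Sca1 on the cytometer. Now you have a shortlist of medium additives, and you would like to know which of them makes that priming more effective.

Put the additives in on the day after plating. I know the recovery period feels like good practice, but think about what you are waiting out. For about 72 hours, those fragments activate YAP by themselves, and YAP is what drives the state you want. If an additive can hold YAP on but cannot switch it on, it may help on Day 1 and show no benefit whatsoever on Day 3.

Would your positive control alert you? It would not. PGE2 is stronger early, but it works late too, so you would trust the run and throw away a useful additive.

Here is how you set it up. First, stain some untreated wells for nuclear YAP each day up to Day 4, so you know when it drops in your hands. Then plate your test fragments, and call that Day 0. On Day 1, give additive or vehicle. On Day 2, renew those treatments and give half the wells PGE2 at 500 nanomolar, or less if that maxes out your response. On Day 3, count Sca1-positive cells as a percentage of live cells. All the wells are equally old, so your controls carry the same passaging background.

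Now do two subtractions for each independent culture. Take the combination minus PGE2 alone, and then the additive alone minus vehicle. If the first difference repeatedly exceeds the second, you have potentiation. Run 500 micromolar melatonin alongside to show that you could see it. Back up your winners with Clu expression and a death assay, because an organoid with fewer buds may simply be resting.

Bear in mind that our knowledge here rests on one compound at a high concentration. Yours might act differently, so try the ones you care about from both Day 1 and Day 3, for equal durations, and measure active YAP and its targets. Whether they improve engraftment needs its own experiment.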